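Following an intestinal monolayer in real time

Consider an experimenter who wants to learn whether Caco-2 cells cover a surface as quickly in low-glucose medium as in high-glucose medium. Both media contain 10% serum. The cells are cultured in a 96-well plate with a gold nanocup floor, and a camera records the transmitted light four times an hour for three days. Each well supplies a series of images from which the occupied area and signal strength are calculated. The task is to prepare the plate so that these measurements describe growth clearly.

Coat the gold with polyethyleneimine (PEI) before adding cells. Dispense 50 µL of sterile 100 µg/mL solution into all wells, including blanks, and hold at 37°C for two hours. Remove cytotoxic free polymer with two sterile water washes, record each medium's baseline, and seed 20,000 cells per well. Inocula of 10,000 or fewer produce sparse signals.

Detection is confined to the surface, so signal strength follows adhesion. For Caco-2, PEI typically promotes both better than serum proteins, poly-L-lysine or collagen IV. Because laboratories report varying outcomes, confirm the improvement against uncoated wells in both media.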